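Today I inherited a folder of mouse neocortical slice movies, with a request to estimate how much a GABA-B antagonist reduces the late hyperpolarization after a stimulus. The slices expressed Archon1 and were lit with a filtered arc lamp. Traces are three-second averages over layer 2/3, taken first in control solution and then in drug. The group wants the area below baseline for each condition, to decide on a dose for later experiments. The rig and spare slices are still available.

Lamp-lit tissue averages with Archon1 can lose several percent of their light in seconds, however stable the protein is in single cells under a laser. That could exceed the response itself. My integral would count it as hyperpolarization, and any lessening of the fade over the session would resemble a drug effect. The size is poorly established, so I must measure it here.

I need unstimulated sweeps for each field and condition, matched in lighting and length, even if that means recording again. Before filtering, I will log 100 × (F_start − F_end) / F_start, resting brightness and absolute loss. Unlabeled slices under the same filters will show what background contributes.

I will integrate only after computing (stimulated − unstimulated) / resting fluorescence. An exponential fitted outside the response is possible, but a long hyperpolarization leaves little safe baseline. Finally, I will correct and integrate an independent unstimulated sweep in the same way. If the drug difference is no larger than that leftover area, I cannot recommend a dose from it.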